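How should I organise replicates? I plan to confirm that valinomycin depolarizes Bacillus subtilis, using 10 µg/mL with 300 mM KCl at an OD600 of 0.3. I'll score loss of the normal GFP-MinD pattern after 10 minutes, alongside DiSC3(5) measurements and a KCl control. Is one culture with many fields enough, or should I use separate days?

Best answer. You are reading depolarization from a protein's departure, which can mislead when the protein binds regardless of voltage and follows a membrane domain. MurG apparently does this. Under valinomycin it stays in large and small membrane foci as fluid domains cluster, and only the signal outside the large foci distinguishes that from lipid II binding.

Your reporter, however, is MinD, which needs the potential for normal binding. Losing its polar and septal pattern is the expected response, and the dye provides independent confirmation.

Score it as planned. Grow three independent cultures on separate days, split each between drug and control, and score about 100 cells per sample. Compare the paired percentages, counting each culture as one replicate.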